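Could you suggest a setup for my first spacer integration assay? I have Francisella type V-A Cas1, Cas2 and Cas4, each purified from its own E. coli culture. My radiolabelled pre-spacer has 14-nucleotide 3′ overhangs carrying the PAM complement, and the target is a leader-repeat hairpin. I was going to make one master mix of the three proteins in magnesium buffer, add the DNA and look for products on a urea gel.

Give Cas4 the pre-spacer first. Cas1 activates Cas4 in some type I systems, but with these separately purified proteins it can shut off cleavage. Your overhangs would stay too long, so expect no product band from that master mix.

Incubate 10 nM pre-spacer with about 5 µM Cas4 alone, with DTT present, for 30 minutes at 18 °C. Check that shortened DNA survives. Then add 1 µM Cas1, 5–10 µM Cas2 and the hairpin for 30 minutes at 30 °C. Alternatively, co-express and co-purify all three proteins.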